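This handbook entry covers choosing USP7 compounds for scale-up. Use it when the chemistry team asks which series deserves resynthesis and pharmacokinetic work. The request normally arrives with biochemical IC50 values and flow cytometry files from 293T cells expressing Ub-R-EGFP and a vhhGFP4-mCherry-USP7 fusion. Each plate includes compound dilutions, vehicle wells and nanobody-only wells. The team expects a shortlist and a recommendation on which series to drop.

The customary approach scales each plate between vehicle and nanobody-only wells and drops compounds that leave EGFP high. This can discard the best series. USP7 bound through unmodified vhhGFP4 stabilizes the reporter almost fully even without catalysis, so complete inhibition never approaches the supposed baseline. Reanalysis cannot recover a useful window. Obtain new data before recommending anything.

1. **Weaken the tether first.** Put R35Q into the nanobody, keeping mCherry and USP7 after it. Numbering schemes differ, so use the arginine just before the conserved framework 2 tryptophan. Expect nanobody-only stabilization to fall by tens of times and active rescue by only about half. E103Q is the fallback. Never combine them, because recruitment stops helping.

2. **Build active, dead and enzyme-free versions of each candidate.** The dead fusion shows what complete inhibition would look like.

3. **Correct for expression, because abundance can mimic activity.** Bin transfected cells by log mCherry and fit mean EGFP versus mean mCherry to a four-parameter logistic. Interpolate M, the mCherry value at an EGFP threshold set from untransfected cells. Report M(reference)/M(test).

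4. **Select for separation and strong signal.** Bright dead enzyme means binding needs further weakening. Active enzyme that resembles untethered USP7 means binding is too weak. Require FT671 to lower EGFP, which proves that inhibition is detectable.

5. **Remeasure the compounds in stable pools.** Dose a dilution series for 16–24 hours and fit EGFP relative to untreated cells, giving comparable IC50 values.

6. **Counterscreen with a second tethered deubiquitinase.** Compounds that dim both pools may act nonspecifically.

7. **Shortlist on selective cellular potency.** Compounds can lose hundreds of times their biochemical potency in cells, which can reorder the series.

This procedure is supported only for truncated USP7 and USP28 in 293T cells, so repeat steps 2–4 for other constructs. It also bypasses natural substrate recognition, so confirm finalists on an endogenous substrate.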